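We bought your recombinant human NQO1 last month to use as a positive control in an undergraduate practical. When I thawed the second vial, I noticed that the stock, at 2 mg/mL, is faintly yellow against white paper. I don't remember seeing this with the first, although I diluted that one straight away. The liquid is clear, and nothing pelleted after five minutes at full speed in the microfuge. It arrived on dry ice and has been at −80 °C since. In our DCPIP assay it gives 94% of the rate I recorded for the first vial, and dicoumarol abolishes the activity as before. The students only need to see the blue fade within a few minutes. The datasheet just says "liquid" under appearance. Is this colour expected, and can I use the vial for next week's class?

Yes, the colour is expected, and you can use the vial. NQO1 carries one FAD per subunit, which makes the protein yellow. At 2 mg/mL you have roughly 65 µM flavin, enough to see against white paper, and diluting the first vial would have hidden it. A rate of 94% is within normal assay variation, and the clear solution and dicoumarol sensitivity both point to healthy enzyme.

For next week's class:

1. If the stock is still thawed, snap-freeze it undiluted in single-session aliquots and return it to −80 °C. If you have already refrozen it, leave it until your trial run.
2. Try the students' exact protocol a day or two beforehand, choosing a dilution that clears the blue in two to three minutes.
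3. On the day, dilute the enzyme in assay buffer containing about 0.1% BSA and keep it on ice, since very dilute protein sticks to plastic.
4. Make the NADH or NADPH fresh and keep it in excess over DCPIP, for example 200 µM against 40 µM, so that the colour disappears completely.

Include a tube without enzyme, because NADH slowly reduces DCPIP by itself and the comparison makes the result more convincing.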